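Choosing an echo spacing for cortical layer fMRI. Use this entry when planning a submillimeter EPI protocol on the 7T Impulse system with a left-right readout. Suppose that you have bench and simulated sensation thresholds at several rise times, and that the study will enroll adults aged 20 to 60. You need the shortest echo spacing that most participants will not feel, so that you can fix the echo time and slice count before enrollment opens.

1. Base the calculation on x thresholds measured in the scanner. On this coil, bench and simulated x values are much too high across rise times of 0.1–0.5 ms. Expect about 40% below bench at 300 µs. An echo spacing built on those values would promise too much, and correcting them for age and position isn't a proven substitute.

2. Recruit volunteers spanning 20 to 60. Thresholds rise with age, so an older group would give too generous a limit.

3. Use the study's RF coil at deepest insertion, and check the glabella against isocenter on localizers. Record the offset, because each centimeter footward adds about 20 mT/m.

4. Play bipolar trapezoid trains at several rise times. Increase in 20 mT/m steps to first sensation, then refine in 2 mT/m steps. Ask about the nose and forehead, where x is mainly felt. Repeat 2 cm footward to cover both candidate positions.

5. For each rise time, fit ln[p/(1 − p)] = b0 + b1·G + b2·age + b3·offset, where p is the probability of sensation at amplitude G. Keep people who feel nothing at the hardware limit, since dropping them biases thresholds downward.

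6. Choose an acceptable p and solve for G at age 20 and the deepest position you will use. Take p well below 0.5, because half of people feel the median and individuals vary more than twofold.

7. Convert each limit to timing. For pixel size Δx in mm, the required readout area is A = 23.5/Δx in mT·ms/m. With G as zero-to-peak amplitude, r as zero-to-peak rise time and full ramp sampling, echo spacing is A/G + r, provided that A/G ≥ r. Pick the shortest spacing the hardware allows.

8. Check y and z against their bench values, allowing about a fifth less, since those axes roughly carry over.

9. If x still limits the timing, recalculate for 2 cm footward, which adds about 40 mT/m. This costs some lower-brain resolution even after distortion correction, and larger shifts distort more. Write the chosen position into the protocol, verify it for every participant, and then fix the echo time and slice count.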